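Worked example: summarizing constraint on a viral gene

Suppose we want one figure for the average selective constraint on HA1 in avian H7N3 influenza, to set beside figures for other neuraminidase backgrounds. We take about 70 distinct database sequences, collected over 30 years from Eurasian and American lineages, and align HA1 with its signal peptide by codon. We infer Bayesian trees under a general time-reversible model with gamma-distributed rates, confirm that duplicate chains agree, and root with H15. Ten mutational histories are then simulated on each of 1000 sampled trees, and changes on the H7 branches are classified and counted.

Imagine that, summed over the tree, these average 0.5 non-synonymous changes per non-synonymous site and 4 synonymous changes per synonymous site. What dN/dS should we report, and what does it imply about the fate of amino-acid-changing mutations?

Both counts are already expressed per site, so we divide directly: dN/dS = 0.5/4 = 0.125. This points to strong purifying selection.

Four changes per synonymous site might make us wonder about saturation, since overwritten changes could leave dS underestimated and blur the tree. That would matter if much of the change lay on branches long enough for sites to be hit repeatedly. However, four is the total over the whole tree. Seventy sequences give about 140 branches, averaging roughly 0.03 synonymous changes per site each, so most branches have very few repeat hits. The substitution model and simulated histories also allow for multiple changes at a site.

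The deep split between Eurasian and American lineages is where some undercounting is most plausible. Even if we had missed a whole additional change per synonymous site there, the ratio would only fall to 0.5/5 = 0.10, with the same interpretation. The long branch to H15 is excluded from the counts.

We therefore report dN/dS of about 0.13, with a 95% credible interval from the ratios across sampled histories. Taking synonymous changes as approximately neutral, amino-acid changes accumulate at one-eighth of the neutral rate, implying that roughly 85–90% of such mutations are removed by selection. This is a gene-wide average, so a few sites may still be positively selected, but HA1 as a whole is strongly constrained.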